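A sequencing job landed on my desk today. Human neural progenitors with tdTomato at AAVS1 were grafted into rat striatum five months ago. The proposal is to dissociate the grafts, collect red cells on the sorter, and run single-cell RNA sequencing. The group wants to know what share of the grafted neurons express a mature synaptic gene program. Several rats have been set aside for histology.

The sort gate decides which neurons I ever get to see. A transgene can go quiet during neuronal differentiation, and AAVS1 does not guarantee protection. If the more mature neurons lose tdTomato, I will discard them with the rat cells and make the graft look too young. Support for that pattern is only qualitative, so I should test it here.

First I will stain sections for human nuclear antigen, NeuN and DCX, choose human neurons with the red channel off, and then see whether native tdTomato is weaker in the mature ones.

The most useful change is to sequence the dim and negative fractions too, recognizing human cells by their reads. After allowing for how much of each fraction I loaded, I can estimate f, the share of recovered human neurons inside the red gate. The mature share is then f × v + (1 − f) × u, where v and u are the mature shares inside and outside it. If I can only sequence red cells, I will label the result as applying to tdTomato-positive neurons.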